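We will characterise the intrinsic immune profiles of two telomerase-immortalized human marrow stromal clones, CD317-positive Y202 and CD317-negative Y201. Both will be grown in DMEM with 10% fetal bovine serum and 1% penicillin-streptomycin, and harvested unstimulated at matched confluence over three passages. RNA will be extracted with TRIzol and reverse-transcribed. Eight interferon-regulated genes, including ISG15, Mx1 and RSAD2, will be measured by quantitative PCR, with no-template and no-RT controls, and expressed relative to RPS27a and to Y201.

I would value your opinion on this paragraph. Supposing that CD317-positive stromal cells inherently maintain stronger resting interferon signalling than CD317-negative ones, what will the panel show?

Your panel suits the question, because ISG15, Mx1 and RSAD2 respond sensitively to low, sustained interferon signalling. A resting difference should therefore be visible without stimulation.

I did consider whether an unnoticed viral infection could produce the same signature, since your PCR controls would not reveal one. It would have to persist in just one clone across all three passages, and to reverse the prediction it would have to activate Y201 beyond Y202's inherent level. Nothing you describe suggests that. The clones share their medium and immortalisation approach, so routine contamination screening is proportionate.

The reference gene could also differ, because ribosomal protein transcripts such as RPS27a can track growth rate. However, hiding a severalfold difference would take a shift of roughly two cycles, which is unlikely at matched confluence in the same medium. Your raw Ct values at equal RNA input will show this.

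On your supposition, the panel should show higher expression of most or all eight genes in Y202, including ISG15, Mx1 and RSAD2, consistently across passages. With Y201 set to 1, Y202 will have values above 1 and correspondingly lower ΔCt values. The size will vary by gene, and ratios will be least precise where Y201 expression is near the detection limit, as RSAD2 may be. The plan is sound for characterising these two clones, although extending the finding to CD317-positive cells generally would take further clones or sorted primary cells.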